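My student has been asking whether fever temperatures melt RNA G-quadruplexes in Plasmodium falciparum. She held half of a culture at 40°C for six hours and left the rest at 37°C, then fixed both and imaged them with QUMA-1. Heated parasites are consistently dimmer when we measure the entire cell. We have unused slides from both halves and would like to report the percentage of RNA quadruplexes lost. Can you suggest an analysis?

Hold off on that percentage, because the dimming may involve DNA. The dye's RNA preference in human cells apparently fails in fixed P. falciparum, where nuclear, DNase-sensitive staining is prominent. Heat could simply have delayed development, leaving less DNA per parasite. The DNA share is poorly characterised, so you need to check it directly.

From each temperature, permeabilise slides for four treatments: DNase (about 0.12 U/µl), RNases A plus T1, both together, and enzyme-free buffer. After an hour at 37°C, add 1 µM QUMA-1 with DAPI, which marks nuclei and should fade after DNase. Reserve a fifth slide without dyes.

Have her score stage-matched parasites, recording nuclear and cytoplasmic intensity separately if she can. The ratio (buffer-only − digested)/(buffer-only − unstained) roughly indicates what each enzyme removes. Residue after both suggests nonspecific staining or incomplete digestion.

Then ask whether heat lowers the portion that is sensitive to RNase yet resistant to DNase. If so, report reduced candidate RNA quadruplex staining. The present images alone cannot show a loss of RNA quadruplexes.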